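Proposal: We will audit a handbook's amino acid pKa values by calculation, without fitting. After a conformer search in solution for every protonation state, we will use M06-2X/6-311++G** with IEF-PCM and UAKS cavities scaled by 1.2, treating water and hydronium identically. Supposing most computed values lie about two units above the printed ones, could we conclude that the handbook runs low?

Review: Poor conformers would be the usual objection, but the search of every protonation state answers it.

My concern is that an uncalibrated model with a sharp boundary is being used as a standard. When a model encloses something that really spills out, and the spill differs between the states compared, part of the error can survive subtraction and shift a whole series together.

Here electron density spills from the solvent cavity, especially in anions and zwitterions. Its handling is probably why these IEF-PCM settings can put amino acid pKa values about two units high. A perfectly good handbook could therefore fail your audit.

For unfitted values, use D-PCM with explicit escaped-charge compensation, which lowers the root-mean-square error by roughly half a unit to one unit. In Gaussian 09, keep your functional and basis, request `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` for every species, including water and hydronium. Confirm that the compensation appears in the output, since the advantage disappears without it. Errors of one to three units will remain, so check any entry flagged by the new calculation with a titration.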